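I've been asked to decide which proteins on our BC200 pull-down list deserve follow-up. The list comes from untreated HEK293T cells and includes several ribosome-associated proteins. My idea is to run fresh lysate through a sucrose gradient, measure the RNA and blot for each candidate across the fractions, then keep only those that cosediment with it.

The lysate would be unfixed, and under those conditions BC200 runs light, away from ribosomes and several known partners. I could discard real interactors.

I'll first treat cells with 0, 0.5, 1 and 2% formaldehyde, since comigration builds up toward that unusually high dose. I want the least fixative that gives almost maximal BC200 retention at 40S or heavier, with good lysis and an unrelated small RNA of similar abundance staying light. Wider peaks won't deter me. I'll score candidates at that dose and confirm them by unfixed pull-down against a tag-only control.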